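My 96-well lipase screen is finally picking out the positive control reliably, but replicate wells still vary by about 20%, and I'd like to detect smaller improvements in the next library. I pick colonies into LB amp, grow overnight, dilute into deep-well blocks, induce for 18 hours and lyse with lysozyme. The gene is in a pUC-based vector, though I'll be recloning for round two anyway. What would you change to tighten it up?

Since you're recloning anyway, move out of pUC. Its high copy number, leaky expression and short-lived ampicillin selection let each well lose producers at its own rate. I'd use a kanamycin T7/lac vector such as pET-28 in BL21(DE3), building the library in a cloning strain first. If the lipase is toxic or aggregates, a rhamnose promoter gives gentler control.

Grow starters to saturation with 0.5% glucose, then transfer 10 µL into 500 µL of autoinduction medium with 100 µg/mL kanamycin, so each well induces itself at a similar density. Allow three hours at 37 °C and about 20 at 25 °C, using square wells, breathable seals and fast, humidified shaking.

Uneven lysis is the next target. Freeze and thaw the pellets, resuspend fully in 1 mg/mL lysozyme with DNase and magnesium, and shake for an hour before spinning. Measure initial rates, normalised to OD and to six to eight parent wells scattered across each plate.

Before the library, run one all-parent plate and one plate of pooled lysate. If the pooled plate varies by more than about 5%, fix pipetting or substrate dispersion first. If only the parent plate's edges stray, fill those wells with medium. Around 10% overall is realistic, and retesting your top 5% in quadruplicate should then resolve gains of 20 to 30%.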